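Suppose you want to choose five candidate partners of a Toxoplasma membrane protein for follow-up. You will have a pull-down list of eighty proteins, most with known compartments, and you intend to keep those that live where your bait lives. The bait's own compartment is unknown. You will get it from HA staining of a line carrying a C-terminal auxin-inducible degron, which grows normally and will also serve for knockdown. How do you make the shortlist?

Everything on that shortlist depends on the bait's address, so settle the address first. A membrane protein carrying a degron can show up in the wrong place in perfectly healthy cells. There is a putative transporter in this parasite that marks the daughter inner membrane complex when it carries a small epitope. With mAID-3HA on the same end, and no auxin, it collects transiently near the nucleus, and you see it at its destination only by overexposing. Filter by that picture and you would discard its real neighbors.

This is qualitative evidence from one protein. We don't know the cause or how common it is, which is why you check your own bait.

First, make a separate knock-in with a small epitope, such as 3xTy.

Second, image it next to the untreated degron line, with a marker for the compartment you expect. Take a long exposure too. Compare like stages, because even the Ty-tagged version of that transporter lies near the nucleus in extracellular parasites.

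Third, if the patterns conflict, lean toward the small tag, particularly if depletion damages the organelle it marks. It is still a tag, so try another position if doubt remains.

Fourth, test the degron line as a knockdown tool. Ask for normal untreated growth and shape, efficient degradation, rescue by a copy without the degron, and the same phenotype from an independent knockdown. A misplaced fusion can pass all four.

Fifth, if you go on to compare partner abundance after depletion, run parental and degron cells, each with and without auxin, so that you can separate strain from treatment.

Now choose your five. If the lines agree, filter on their shared compartment, accepting that a common artefact remains possible. If they disagree, filter provisionally on the small tag's compartment, and save the validated degron line for the knockdowns.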